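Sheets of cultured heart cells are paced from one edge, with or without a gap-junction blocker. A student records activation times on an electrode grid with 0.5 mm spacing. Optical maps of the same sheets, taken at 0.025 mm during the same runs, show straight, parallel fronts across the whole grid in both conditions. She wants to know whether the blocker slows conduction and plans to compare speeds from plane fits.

**1. When can a shared grid give a misleading speed ranking?**

It can do so when the conditions differ in wave structure finer than the electrode spacing. Arrival-time gradients with different directions then partly cancel, so the more complex waves seem both faster and more planar. Such cases call for progressively downsampling finer recordings to see whether the ranking changes.

**2. Is that cause present in these cultures?**

No, it is absent. The optical maps sample twenty times more finely than the electrodes and show straight fronts with and without the blocker. The local gradients already point the same way, so averaging them cancels nothing. Straight fronts seen only through the electrodes would not have established this.

**3. How should the student proceed?**

She should carry out her plan. For each beat, she fits T = ax + by + c to the activation times and calculates speed as 1/√(a² + b²). She then averages within each sheet and compares conditions with sheets as replicates. A reliable decrease can be read as slower conduction.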